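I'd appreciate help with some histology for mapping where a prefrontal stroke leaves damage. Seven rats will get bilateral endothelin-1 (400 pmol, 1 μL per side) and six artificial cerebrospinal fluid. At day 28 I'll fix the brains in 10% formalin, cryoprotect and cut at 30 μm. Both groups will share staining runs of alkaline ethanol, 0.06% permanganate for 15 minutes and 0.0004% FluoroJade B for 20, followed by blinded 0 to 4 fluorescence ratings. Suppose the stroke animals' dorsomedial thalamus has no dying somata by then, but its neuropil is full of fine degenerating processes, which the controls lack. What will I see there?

FluoroJade B labels degenerating axons, dendrites and terminals as well as cell bodies, so the signal doesn't depend on somata still dying at day 28. The dorsomedial thalamus is reciprocally connected with prefrontal cortex, making it a natural place for such debris. In a 30 μm section, many fine processes overlap, and at low power they merge into a glow.

That glow could be mistaken for background from uneven permanganate treatment or fixation. To explain your result, though, the artifact would have to be strong enough to shift a rating, favour the stroke brains and follow the boundaries of this nucleus. That is unlikely with common fixation and shared staining runs, and your permanganate step and dilute dye are standard conditions for keeping background low. Since the lesions are bilateral, use the control rats and neighbouring nuclei for comparison.

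Reactive astrocytes can also take up the dye, and older lesions can contain autofluorescent material. These might add some brightness, but they tend to appear as star-shaped cells or coarse granules, and would have to be abundant to obscure a neuropil full of degenerating fibres.

You should see increased green fluorescence in the dorsomedial thalamus on both sides, diffuse at low power and resolving into fine specks and beaded fragments at higher power, without brightly labelled neuronal somata. Controls should show only faint background, so the stroke group should receive higher ratings. Score the neuropil fluorescence itself, because counting positive cells would miss this damage.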